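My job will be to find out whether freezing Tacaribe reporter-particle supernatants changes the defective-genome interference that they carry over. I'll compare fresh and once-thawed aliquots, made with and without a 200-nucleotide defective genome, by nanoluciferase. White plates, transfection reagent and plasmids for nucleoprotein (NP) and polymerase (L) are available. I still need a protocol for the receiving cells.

I may end up claiming that two treatments are equivalent, using a detector whose gain I choose. Turned high enough, a detector gives much the same answer for full and depleted inputs. I remember that dendritic cells can lose some of their antigen-presenting molecules and still stimulate T cells normally with added peptide, probably because the peptide dose saturates the response.

Loading my targets with NP and L would turn up the gain. In this system it increases light but masks most interference, although the particles contain less minigenome. Probably there is then enough machinery for both genomes. Fresh and frozen would each show little inhibition, and I might approve freezing without having been able to see a change.

I'll therefore use untransfected targets, read 72 hours after transfer. Both fresh and thawed controls must be clearly above background from producers without L, and must lose signal on dilution. For each storage condition, I'll divide signal with the defective genome by signal without it, and compare those ratios only if the fresh one is clearly below one.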